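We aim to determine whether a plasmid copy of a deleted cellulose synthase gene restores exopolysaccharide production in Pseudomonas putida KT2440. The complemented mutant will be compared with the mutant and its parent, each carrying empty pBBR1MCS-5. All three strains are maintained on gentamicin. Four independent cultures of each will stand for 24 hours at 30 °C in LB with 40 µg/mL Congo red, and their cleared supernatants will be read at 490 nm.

Selection will stop after the overnight cultures, which will be pelleted and taken up in fresh antibiotic-free LB. No assay culture or control will receive gentamicin. The antibiotic can precipitate Congo red, so even the mutant could appear to bind dye, obscuring any rescue. Adding it to the cell-free reference would not dependably cancel this effect, because precipitation may differ when cells are present.

Complementation will be judged from percent bound, calculated as 100 × [1 − (S − B)/C]. Here S is the test reading, B comes from the corresponding undyed culture, and C comes from uninoculated dye medium.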